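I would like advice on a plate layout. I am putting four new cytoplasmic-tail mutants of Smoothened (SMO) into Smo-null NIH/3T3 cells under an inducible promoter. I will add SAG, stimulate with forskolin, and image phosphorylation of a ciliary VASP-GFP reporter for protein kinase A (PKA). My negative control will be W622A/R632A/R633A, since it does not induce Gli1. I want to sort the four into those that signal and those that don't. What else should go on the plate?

Change the negative control first. W622A/R632A/R633A fails to induce Gli1 but still suppresses this reporter, so a silent mutant can look active in your images. Results differ between labs, so check its behavior in your lines.

1. Include null and wild-type cells. Add A635S, which suppresses less than wild type and fails to induce Gli1, but don't expect it necessarily to reach the null level.
2. Measure both the reporter and Gli1 mRNA in every line, with and without SAG. Confirm that ciliary SMO levels match.
3. Before adding SAG to anything, find an intermediate forskolin response and show that H89 blocks it. A working schedule is 24 hours in 100 nM SAG, then 15 minutes in 100 nM forskolin.
4. Mask cilia on GFP, correct each channel for nearby background, and calculate phospho-VASP/GFP.

If treated wild type resembles null, repair the assay. If a mutant's readouts disagree, try a SAG titration beside wild type, although this isn't known to reveal a partial defect. Give each mutant two scores, and call it transcriptionally active only if Gli1 rises.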